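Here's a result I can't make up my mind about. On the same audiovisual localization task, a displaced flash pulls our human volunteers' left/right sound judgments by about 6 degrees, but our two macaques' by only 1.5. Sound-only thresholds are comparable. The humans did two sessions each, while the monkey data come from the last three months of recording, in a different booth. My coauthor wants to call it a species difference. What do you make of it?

I wouldn't call it a species difference yet. My best bet is training: monkeys rewarded for the true sound location over months learn to compensate for the flash in their choices, whereas your humans had only two sessions. Rewarding ambiguous conflicts randomly, always or never can also shrink the bias, because errors on the remaining flash trials fall mostly on one side, so compensating still pays. Check how conflict trials were rewarded, then plot the bias from each monkey's first exposure to them. An early effect near 6 degrees that shrinks would largely settle it, although a flat curve over just the last three months wouldn't exclude earlier learning.

The booth is my next suspect. A dimmer flash, an audiovisual lag or visible speakers could weaken capture without changing sound-only thresholds. Measure timing with a photodiode and microphone, compare visual-only precision, and run a few humans in the monkey booth. If their bias drops too, match the setups and retest.

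Also compare bias at matched disparities, since capture falls proportionally as the stimuli separate, and confirm that the monkeys were fixating when the flash appeared.

If the early data are missing, give humans several sessions with the monkeys' feedback rule. For any new monkey, keep conflicts to about 10 to 20% of trials and put each flash condition's reward boundary at a running estimate of its perceptual shift, using interleaved sound-only trials to exclude side bias. This is only lightly tested and won't undo learned compensation, so watch for drift. Meanwhile, report a smaller bias in two extensively trained macaques, with species, experience and booth confounded.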